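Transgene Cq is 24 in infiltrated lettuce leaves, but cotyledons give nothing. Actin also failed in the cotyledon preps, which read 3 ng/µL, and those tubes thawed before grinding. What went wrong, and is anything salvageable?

Most likely the cotyledon RNA degraded when the tissue thawed, since freezing ruptures cells and lets RNases act as soon as they warm up. With actin failing too, you can't yet say whether the cotyledons expressed the transgene.

Too little tissue or incomplete grinding comes next, and would better explain the low yield, since degraded RNA still absorbs at 260 nm. On a NanoDrop, 3 ng/µL is barely above background. Inhibitor carryover is less likely, and a fresh column cleanup usually fixes it.

One small RT-qPCR run for actin will tell you what's worth keeping. Test cotyledon RNA neat and diluted 1:5, plus good leaf RNA with and without cotyledon RNA added.

- If dilution helps or the mixture delays the leaf Cq, you have inhibition and the preps may be recoverable.
- If the leaf Cq is unaffected and the cotyledons stay blank, there's too little intact RNA, so start again.

For irreplaceable samples, try the maximum RNA volume with random hexamers and amplicons of 70 to 100 bp. A transgene signal with a clean no-RT control would support expression, but I wouldn't quantify it or trust a negative. Any tissue that stayed frozen should be fine.

For the repeat:

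- Pool 50 to 100 mg of cotyledons per sample, blot dry and snap-freeze in tubes already containing the beads.
- Grind to a powder in nitrogen-chilled blocks, handling a few tubes at a time, and add lysis buffer before anything thaws. If keeping them frozen is awkward, homogenise fresh tissue directly in the buffer.
- Treat with DNase, elute in 30 µL and pass the eluate through the column again.
- Extract an infiltrated leaf alongside, and confirm that actin amplifies before processing the whole set.

Run a no-RT control on the leaf samples too, because Agrobacterium plasmid DNA can contribute to that Cq of 24. If the new cotyledon preps give good actin but no transgene, then work on delivery, starting with vacuum infiltration.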